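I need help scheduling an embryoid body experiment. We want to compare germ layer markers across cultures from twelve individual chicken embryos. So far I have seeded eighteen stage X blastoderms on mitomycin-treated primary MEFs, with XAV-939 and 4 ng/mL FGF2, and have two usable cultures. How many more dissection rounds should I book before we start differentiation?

Switch to STO feeders before booking more rounds. Your yield is typical of primary MEFs, on which chicken cells largely differentiate in this medium, and a second inhibitor alone will not cure that.

Seed each area pellucida onto inactivated STO mouse fibroblasts with IWR-1, XAV-939 and your present FGF2 dose. Most embryos should then give colonies, so one round of eighteen may be enough. Confirm this with a few spare eggs, as the supporting evidence is narrow. Start embryoid bodies as soon as cell numbers allow, because the cultures survive only several passages.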